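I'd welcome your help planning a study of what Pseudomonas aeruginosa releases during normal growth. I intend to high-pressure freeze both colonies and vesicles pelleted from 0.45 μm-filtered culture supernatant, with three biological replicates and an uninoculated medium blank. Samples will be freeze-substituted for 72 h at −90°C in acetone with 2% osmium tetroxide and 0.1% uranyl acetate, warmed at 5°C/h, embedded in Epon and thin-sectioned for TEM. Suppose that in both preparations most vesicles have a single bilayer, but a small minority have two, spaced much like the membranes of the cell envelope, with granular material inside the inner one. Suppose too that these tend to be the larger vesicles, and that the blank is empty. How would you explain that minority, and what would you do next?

Two bilayers could appear if pelleting pushed one vesicle into another, or if a section crossed a collapsed, cup-shaped vesicle. However, the colonies were never centrifuged, and neither accident readily gives both envelope-like spacing and a granular core. High-pressure freezing and freeze-substitution also make wholesale membrane rearrangement unlikely.

In colonies, a cut through a cell's tip could resemble such a vesicle. That cannot reasonably explain the same profiles in filtered supernatant, where intact cells should be very scarce. The empty blank also excludes the medium as a source.

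The remaining question concerns their origin. Some P. aeruginosa cells lyse through a prophage-related endolysin even during normal growth, and their membranes can reseal around cytoplasm. That could contribute substantially, but would change how the vesicles arise without making them preparation artefacts.

I would interpret the minority as outer-inner membrane vesicles, comprising outer membrane, a periplasmic space and inner membrane enclosing cytoplasmic material. Their larger size fits the extra layer and cargo, while the majority are conventional outer membrane vesicles.

Next, use cryo-electron tomography of gently concentrated supernatant to confirm two closed membranes and measure their frequency, since thin sections and filtration both bias counts by size. Test their composition by immunogold labelling for LPS, an inner membrane protein and a cytoplasmic marker or DNA. Then compare wild type with a lys (PA0629) endolysin mutant across growth phases to see how much production depends on that lysis route rather than budding.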